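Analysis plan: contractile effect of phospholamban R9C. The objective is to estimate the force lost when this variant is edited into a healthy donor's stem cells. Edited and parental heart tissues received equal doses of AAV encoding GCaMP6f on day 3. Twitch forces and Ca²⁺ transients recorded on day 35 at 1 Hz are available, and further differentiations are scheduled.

Every tissue has carried a Ca²⁺ buffer for weeks. GCaMP6f may strengthen mutants while weakening controls, so equal dosing cannot ensure cancellation. Its effect on R9C is uncertain, and existing estimates will be labeled as possibly too small.

Upcoming batches will include untransduced, dose-matched empty-vector and sensor arms in both genotypes. With R defined as mean mutant force divided by mean control force, the primary endpoint will be 1 − R(untransduced). Masking will be assessed as R(sensor)/R(empty vector) exceeding one, using the batch-adjusted genotype-by-vector interaction on log force for its confidence interval.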